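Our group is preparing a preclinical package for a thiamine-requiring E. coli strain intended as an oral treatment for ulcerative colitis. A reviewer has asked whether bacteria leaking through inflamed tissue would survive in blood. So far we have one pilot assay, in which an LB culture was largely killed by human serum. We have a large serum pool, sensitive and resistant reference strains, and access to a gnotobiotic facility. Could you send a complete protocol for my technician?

Your pilot leaves the question open, because a strain killed after LB growth can multiply in serum after growth in minimal medium. The essential change is to test both.

1. Prepare LB and M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Add the thiamine your strain needs to the M9, but no iron, yeast extract or casamino acids. Do not rely on bile or oxygen-free LB as a replacement.

2. Wash starters of the candidate and both references, and dilute them 1:100 into each medium. Incubate at 37°C for 16–24 hours, matching growth phase from growth curves.

3. Wash twice in PBS and adjust to about 10⁶ CFU/mL in PBS with calcium and magnesium. Calibrate optical density for each strain and medium. Proceed promptly, without recovery in rich broth.

4. Colonize germ-free mice with the candidate alone for five days. Suspend fresh feces, remove debris with a slow spin, then wash and dilute the bacteria. Assay them uncultured, because regrowth may erase their gut-adapted state.

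5. Mix one part of each suspension with nine parts normal or heat-inactivated serum from the same pool. Incubate at 37°C and plate at zero, one and three hours.

6. Calculate F = CFU(t)/CFU(0), without capping it. Values below one show killing, values near one show persistence, and higher values show replication. Complement's contribution is log₁₀(F in inactivated serum/F in normal serum).

7. Check that the references behave properly in both media, and repeat on separate days. Report every condition, and judge safety on the highest survival in normal serum.

Expect the fecal cells to resemble the M9 cultures. That expectation rests on few strains in mice lacking other microbes, and the mechanism is unsettled, so prioritize step 4 if the media disagree. Tell the reviewer that any growth in serum identifies a hazard without demonstrating gut escape or human disease.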